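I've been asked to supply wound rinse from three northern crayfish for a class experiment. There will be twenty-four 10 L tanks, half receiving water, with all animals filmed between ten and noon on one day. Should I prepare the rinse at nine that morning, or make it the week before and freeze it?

Preferring fresh material can mean underestimating what survives processing. RNA biochemists do this when they expect detergent to dislodge a protein complex that actually stays locked on. Likewise, this rinse can work after a month at −20°C, even at one donor per 10 L, although labs differ and frozen batches need checking against water.

But avoiding the freezer only wastes animals, or confounds donor with day, when testing outlasts one preparation. My last trial ends three hours after I start, inside the working window of about 3.5 hours. Either way, I need three donors.

I'll prepare it that morning, pool and filter 100 mL per donor, dilute tenfold, and give each cue tank 20 mL.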